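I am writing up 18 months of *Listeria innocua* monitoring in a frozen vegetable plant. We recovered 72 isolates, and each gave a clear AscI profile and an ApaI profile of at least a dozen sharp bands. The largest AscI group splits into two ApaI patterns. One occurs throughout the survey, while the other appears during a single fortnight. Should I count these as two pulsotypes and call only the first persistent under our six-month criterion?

The standard approach is to compare isolates with both profiles and split them whenever either differs. Its weakness is that some *L. innocua* clones cannot be typed with ApaI, so insisting on both can discard a dominant resident. Such isolates have to be retained under their AscI pattern, with the reproducible failure recorded.

However, every isolate you recovered produced sharp ApaI bands. No clone has dropped out, and your split rests on two readable patterns, so go ahead as planned.

Confirm the band differences on the normalised images, assign each distinct AscI and ApaI combination its own pulsotype, and calculate the interval between its first and last recovery. The type found throughout the survey qualifies as persistent. The one seen for a fortnight does not, although their shared AscI pattern is worth mentioning because they may be related.

State in your methods that all 72 isolates were typeable with both enzymes. In the discussion, allow that recurrence can reflect repeated entry on vegetables as well as survival inside the plant.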